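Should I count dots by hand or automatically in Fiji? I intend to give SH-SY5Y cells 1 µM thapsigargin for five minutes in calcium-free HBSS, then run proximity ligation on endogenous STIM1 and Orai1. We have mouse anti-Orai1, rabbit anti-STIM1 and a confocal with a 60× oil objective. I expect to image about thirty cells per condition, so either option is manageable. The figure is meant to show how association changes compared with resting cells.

Use Fiji, and have it measure area and intensity as well as number. Under these conditions, spots can grow without a detectable increase in count, so either way of merely counting could miss the response. Crowded signals may merge, or manual scoring may overlook extra spots. The evidence for a flat count is thin, and results differ between labs, with clear increases in some. Your own controls should therefore choose the readout.

1. Before the main experiment, process resting, stimulated and single-antibody coverslips together, ideally in three independent runs. This pilot matters more than any software setting.

2. Begin with anti-Orai1 at 1:500 and anti-STIM1 at 1:1000, adjusting for your antibodies. Give every coverslip the same amplification time, because that affects spot size and brightness.

3. Set the confocal so that the brightest sample is unsaturated, and keep those settings.

4. Outline the cells and run Analyze Particles with one threshold per experiment. Leave watershed off and avoid narrow size or circularity limits, which could split or reject large spots. These are starting settings that haven't been validated.

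5. For every cell, record spot number, spot intensity from the original image, and mean spot area = total spot area ÷ spot number.

6. Compare resting and stimulated cells on each measure within each run. Repeat with slightly higher and lower thresholds to see whether the conclusion holds.

7. If possible, measure calcium entry in parallel cultures as a functional comparison. Should no spot measure respond, investigate the thapsigargin treatment, antibodies and saturation before calling association unchanged.

8. Select the measure that separates the two conditions most reproducibly. If that is area, present it as a relative index of proximity, since it doesn't give a number of complexes. If the measures perform alike, pick one now. Keep that choice as primary for the main experiment, and show all three in the figure.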